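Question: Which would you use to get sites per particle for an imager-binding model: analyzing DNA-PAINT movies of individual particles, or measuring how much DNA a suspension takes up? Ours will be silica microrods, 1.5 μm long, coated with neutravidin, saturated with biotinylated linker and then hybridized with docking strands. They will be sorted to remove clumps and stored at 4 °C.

Best answer: Clumping would ordinarily spoil a per-particle figure, but your sorting deals with it. The real difference is that one method tallies material present and the other tallies material responding. An inventory includes molecules that a partner can never reach, so it can overstate activity. Uptake would credit your rods with any buried strands, and the model would overpredict binding.

On 1 μm streptavidin beads assembled in this order, imagers can find only hundreds of sites, a thousandth of nominal capacity. Crowding is an untested explanation, and for rods a shortfall is only a suspicion.

Take the movies, which should settle it. Cover each whole rod with HILO and astigmatic imaging, at about one event per site, starting with 500 pM for 30 minutes. Count individual binding events, then find the site number that yields that total in a kinetic simulation. Check that half the movie gives the same answer, and carry your assumed on-rate into the model.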